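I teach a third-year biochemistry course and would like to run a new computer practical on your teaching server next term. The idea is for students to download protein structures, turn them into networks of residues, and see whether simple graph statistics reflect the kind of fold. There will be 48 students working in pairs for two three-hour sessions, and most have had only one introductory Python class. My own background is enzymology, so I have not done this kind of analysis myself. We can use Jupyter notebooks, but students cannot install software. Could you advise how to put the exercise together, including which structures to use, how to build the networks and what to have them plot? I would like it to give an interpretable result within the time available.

I would give students a working notebook with small gaps to fill, and have them compare all-α, all-β and α/β proteins. It needs Biopython, NetworkX, NumPy, pandas and Matplotlib on the server, with the structures stored locally in case downloads fail.

- Start with myoglobin (1MBN), a tenascin fibronectin type III domain (1TEN) and CheY (3CHY), one from each class. For the class dataset, choose eight single-domain crystal structures per class from different CATH superfamilies, ideally ligand-free and better than 2 Å, all about 90 to 180 residues long, since size affects graph statistics.
- Use one chain, make each amino acid's Cα a node, and connect nodes within 5.5 Å, including chain neighbours. Degree and clustering separate α from β near this cutoff, probably because helices form triangles while sheets form few. Build a second network at the customary 7 Å, where both form triangles and the classes overlap.
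- In session one, have students view the three structures and plot contact maps at 7 Å. Helices thicken the diagonal, while paired strands form lines parallel or perpendicular to it.
- In session two, give each pair one new protein, pool the results, and plot clustering coefficient against mean degree at both cutoffs, coloured by class. Also plot the fraction of 7 Å contacts more than 12 residues apart in sequence. Then have them classify an all-α or all-β mystery protein.

The long-range fraction should also separate α from β, with α/β overlapping on every measure. The cutoff's effect makes a good discussion point, though so few proteins can exaggerate the separation. Faster pairs can try cutoffs from 5 to 10 Å, stepping finely below 6 Å. The useful window is narrow, with little beyond the backbone left at 5 Å.

Run every structure beforehand to confirm that 5.5 Å suits your set, test 24 simultaneous logins, and keep a finished results file for anyone who gets stuck.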